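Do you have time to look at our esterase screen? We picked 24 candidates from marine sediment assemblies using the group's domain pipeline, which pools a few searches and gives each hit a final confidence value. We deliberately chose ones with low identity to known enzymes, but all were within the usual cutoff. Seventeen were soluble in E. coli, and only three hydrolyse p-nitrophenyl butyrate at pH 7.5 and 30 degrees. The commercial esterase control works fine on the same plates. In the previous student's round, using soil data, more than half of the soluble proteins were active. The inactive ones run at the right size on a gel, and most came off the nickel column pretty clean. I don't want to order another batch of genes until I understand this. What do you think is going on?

My best bet is that choosing low-identity hits enriched for proteins that aren't esterases. Related folds support many other reactions, and a pooled confidence value can hide a weak or partial match from one permissive search. Your control makes a general assay failure unlikely.

Pull the individual search results for all 17 and the soil set, and compare which search supported each hit, domain coverage and catalytic residues. If the inactive ones mostly came from one search or short alignments, set separate cutoffs for each search and require about 80% coverage. Then use AlphaFold and Foldseek to check for an intact catalytic site and oxyanion hole, and whether the closest characterized relatives are esterases. This should also expose truncated genes.

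Those that still look right may need different substrates or conditions. Try p-nitrophenyl acetate, octanoate and laurate at 15 and 30 degrees, with and without 0.5 M NaCl, since marine enzymes can be heat sensitive or salt dependent. Include tenfold more enzyme and matched blanks, and desalt first because imidazole hydrolyses these esters. If good candidates remain inactive, use size exclusion to check for soluble aggregates, and re-express those at 16 degrees.

For the next order, I would choose complete genes that pass those checks, with about a third at moderate identity as a safety net.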